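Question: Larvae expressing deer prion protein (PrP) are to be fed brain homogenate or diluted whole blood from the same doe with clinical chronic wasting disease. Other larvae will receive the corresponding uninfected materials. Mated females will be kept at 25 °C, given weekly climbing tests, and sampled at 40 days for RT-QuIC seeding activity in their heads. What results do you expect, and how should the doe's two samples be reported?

Model answer: Two materials are being judged by the same pair of measurements. Measurements that agree for one material can part company for another, because they may differ in sensitivity or reflect different processes. A shared donor doesn't prevent this.

Which measurement fails must be learned by experiment. Here it is seeding, which disappears well before the climbing defect does, even when brain is simply diluted. Blood prions may be too few to cross that limit, or may propagate differently. Anyone demanding agreement between the tests would wrongly report this doe's blood as negative.

Expect the brain group to show seeding and accelerated climbing decline. Expect the blood group to decline faster than its controls, and to die earlier if followed, with no detectable seeding. The brain can be reported positive by RT-QuIC, but the blood must be judged on phenotype. Fit a climbing slope for each vial and compare with uninfected blood handled identically. Add non-PrP flies carrying the same driver, to exclude ordinary toxicity. If only PrP flies decline significantly faster, report the blood as presumptively positive, giving the negative RT-QuIC no veto.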